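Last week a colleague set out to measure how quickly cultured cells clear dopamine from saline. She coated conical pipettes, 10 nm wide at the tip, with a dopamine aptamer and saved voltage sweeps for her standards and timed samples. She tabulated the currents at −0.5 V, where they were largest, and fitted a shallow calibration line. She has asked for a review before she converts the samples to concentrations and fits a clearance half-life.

The calibration should be redone at +0.5 V before any half-life is fitted. This aptamer contracts on binding, which concentrates the coating's charge and probably slows ions within it. At negative bias, denser charge raises the current magnitude while slower ions lower it, so little signal survives. Dividing by that shallow slope turns drift into large concentration errors. At positive bias, both effects lower the current.

Her saved sweeps are enough for the repair. She should confirm that +0.5 V gives the smaller current, then calculate (I − I0)/I0 there, where I0 is the same pipette's blank current. She can expect a decrease of up to roughly a tenth. Samples should be read against an empirical curve, because the response can saturate well below the solution dissociation constant. Early samples on the plateau need diluting and remeasuring, or they will hide the initial clearance.

The cancellation is approximate and has limited evidence behind it, so she should plot both polarities. Rectification should strengthen with dopamine, and a scrambled-sequence pipette should not respond. She can then fit concentration against time.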